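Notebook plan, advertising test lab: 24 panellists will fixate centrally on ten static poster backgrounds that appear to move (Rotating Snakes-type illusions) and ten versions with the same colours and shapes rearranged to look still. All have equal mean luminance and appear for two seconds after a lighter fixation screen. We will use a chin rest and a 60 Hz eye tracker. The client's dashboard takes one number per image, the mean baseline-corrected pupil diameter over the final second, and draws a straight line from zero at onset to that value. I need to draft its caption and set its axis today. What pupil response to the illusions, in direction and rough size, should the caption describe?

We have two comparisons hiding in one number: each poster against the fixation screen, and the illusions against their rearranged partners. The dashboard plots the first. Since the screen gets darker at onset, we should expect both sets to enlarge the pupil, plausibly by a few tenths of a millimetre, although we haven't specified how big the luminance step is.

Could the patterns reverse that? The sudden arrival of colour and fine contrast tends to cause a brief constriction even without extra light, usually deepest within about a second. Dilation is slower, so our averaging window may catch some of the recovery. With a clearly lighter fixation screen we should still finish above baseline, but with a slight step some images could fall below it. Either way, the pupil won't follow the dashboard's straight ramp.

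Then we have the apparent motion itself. Our two sets have equal mean luminance, so any gap between their traces is informative however early it opens. Why should it wait for the final second? The arrangement that creates the drift is there from onset, and a brief response could be fading before we start averaging.

We can reason that far, but the sign and size have to come from what has been measured experimentally. Illusions tend to make pupils contract shortly before half a second, then recover from about one second. Their rearranged partners tend simply to dilate. We should also lower our estimate for dimming, to about 0.1 mm on average for still versions and almost nothing for illusions. This rests on modest evidence, and the roles of contrast and perceived motion haven't been separated.

Let's caption it: "Illusions will probably constrict pupils slightly and briefly, with a two-second average near zero, below still versions." We'll plot the whole time course from −0.3 to +0.3 mm, since the final-second ramp risks hiding the response, and look for the dip in our first sessions before the client sees it.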